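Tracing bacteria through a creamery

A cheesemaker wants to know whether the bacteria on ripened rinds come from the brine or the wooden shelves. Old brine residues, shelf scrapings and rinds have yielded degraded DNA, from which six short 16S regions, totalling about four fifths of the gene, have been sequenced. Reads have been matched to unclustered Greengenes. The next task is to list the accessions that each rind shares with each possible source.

Convert accessions into groups that the assay can distinguish before comparing any samples. Despite the broad coverage, only about 40% of entries in this database can be singled out, even with perfect reads. V4 manages about 20%. Extra regions make the groups much smaller, but one relative differing only in unread bases is enough to prevent exact identification.

A comparison of best hits can therefore mislead in two ways. Different organisms may receive the same accession, suggesting a false link, and one organism may receive different tied accessions, hiding a real link.

To build the groups, remove duplicate references and run in silico PCR on the entire database, allowing about two mismatches per primer. Retain only sequenced bases, without primers. Pool entries that agree in every region, counting failure to amplify as its own state. Fit group abundances jointly across regions by maximum likelihood, and then tabulate sharing, with each group's size alongside.

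The percentages rest on one panel, so count your own single-member groups. A shared group is compatible with transfer, but even identical complete 16S genes do not establish a shared strain.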